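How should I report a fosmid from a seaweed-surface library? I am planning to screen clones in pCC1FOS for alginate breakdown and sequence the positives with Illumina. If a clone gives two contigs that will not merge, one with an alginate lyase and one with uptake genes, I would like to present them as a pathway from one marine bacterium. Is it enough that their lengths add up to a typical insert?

The usual first move is to add the lengths and, if they come to a little over 30 kb, assume one insert with a gap. That sum cannot establish linkage. With cow rumen DNA in pEPIFOS-5, contigs of that total can be two separate inserts on one circle, divided by two complete vector backbones. Whether this occurs in seaweed libraries in pCC1FOS is not established, but you cannot assume yours is exempt.

Sequence the clone with long reads and assemble the entire circle, leaving the vector in. Look for reads that travel from the lyase contig through a full backbone into the uptake contig. Check the assembly with a digest that cuts only within the inserts, because cutting the vector can produce the same bands from a double circle and from two separate fosmids.

If backbones lie between the contigs, give each its own annotation and taxonomic assignment, and subclone to find the alginate activity. Present them as one bacterium's genes only once reads or a sequenced PCR product connect them without vector.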